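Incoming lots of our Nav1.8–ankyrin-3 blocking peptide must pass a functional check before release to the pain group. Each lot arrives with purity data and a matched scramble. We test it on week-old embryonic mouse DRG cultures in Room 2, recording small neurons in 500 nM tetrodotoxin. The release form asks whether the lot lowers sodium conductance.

Most people would simply patch treated and control cultures, but that can fail good lots, because resting conductance barely depends on ankyrin binding.

1. Pretreat with peptide or scramble for 24 hours to allow displacement.
2. Give both 250 µM 8-Br-cAMP for 30 minutes at 37°C, because the effect emerges with sensitization.
3. Record immediately, since sensitization may wane.
4. Confirm that stimulated scramble exceeds unstimulated scramble. Otherwise, repeat without failing the lot.
5. Release lots showing a clear reduction against stimulated scramble. Set thresholds with a trusted lot, as outside evidence is limited.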